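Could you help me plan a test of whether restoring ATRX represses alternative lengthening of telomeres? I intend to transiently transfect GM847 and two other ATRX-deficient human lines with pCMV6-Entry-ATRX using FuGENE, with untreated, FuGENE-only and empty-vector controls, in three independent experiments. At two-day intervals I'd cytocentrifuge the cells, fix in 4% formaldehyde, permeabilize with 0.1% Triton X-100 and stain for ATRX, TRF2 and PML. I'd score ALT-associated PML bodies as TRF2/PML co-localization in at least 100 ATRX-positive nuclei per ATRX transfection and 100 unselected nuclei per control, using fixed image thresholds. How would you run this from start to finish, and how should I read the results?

Let's start with what else our treatment does to these cells. FuGENE and plasmid DNA can cause stress and alter PML bodies, but our reagent and empty-vector controls cover both. What remains is that we compare selected expressers with unselected cells. Could expressing any protein lower ALT-associated PML bodies, or APBs?

To mimic clear repression, expression would have to disperse PML bodies or substantially deplete the G2 cells in which APBs are enriched. Transfection favours recently divided cells, but that bias should fade over several days, while stress and arrest often preserve or increase APBs. We might get a small shift, but a large, sustained fall in three lines is unlikely. DAPI intensity and PML counts from the same images let us check.

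We should also consider the handling. Cytocentrifugation flattens nuclei and increases chance overlaps, but does so in every group, and mild Triton after formaldehyde should retain all three proteins. Neither is likely to create a loss specific to ATRX.

So we transfect subconfluent cultures with sequence-verified plasmid, matching DNA and FuGENE amounts, and harvest all groups together on days two, four, six and eight. We spin, fix and permeabilize for about ten minutes each, block, and stain with antibodies from three species plus DAPI, checking bleed-through with single stains. We collect z-stacks at fixed settings, define ATRX positivity against untreated cells, and record APBs per intact nucleus and the fraction meeting a preset APB criterion. Later harvests will need more fields as expressers dwindle.

We expect the three controls to be similar and ATRX-positive nuclei to have fewer APBs. With TRF2 and PML foci still detectable, that supports repression of this ALT hallmark by ATRX. An equal fall with empty vector would indicate a transfection effect, while too few late expressers would simply make that time point uninformative. A matching fall in C-circles would extend the conclusion to ALT activity.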